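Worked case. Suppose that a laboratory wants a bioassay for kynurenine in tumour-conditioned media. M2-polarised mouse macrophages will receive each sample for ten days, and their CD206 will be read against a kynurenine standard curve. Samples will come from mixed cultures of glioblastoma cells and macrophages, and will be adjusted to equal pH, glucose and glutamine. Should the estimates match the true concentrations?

Spent medium might starve the cells, but the adjustments address the main nutritional differences.

The weakness is a slow, living detector that can metabolise the analyte. If it really responds to a product, any sample already containing that product has a head start over the standards.

Glioblastoma cells can supply kynurenine, and macrophages can convert it to quinolinate. These samples may contain both, so expect overestimates wherever quinolinate has accumulated.

Quinolinate is the likely mediator of kynurenine's nine-to-ten-day effect on CD206, probably through NMDA receptors, Foxo1 and PPARγ, rather than kynurenine's familiar aryl hydrocarbon receptor. Test vehicle, 20 µM kynurenine, 20 µM quinolinate and the samples, with and without the kynurenine 3-monooxygenase inhibitor UPF648, confirming that quinolinate production falls. The kynurenine standard should lose activity while quinolinate retains it. Sample activity that escapes the block would then point to preformed quinolinate or another factor. For concentrations, measure both metabolites by mass spectrometry.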